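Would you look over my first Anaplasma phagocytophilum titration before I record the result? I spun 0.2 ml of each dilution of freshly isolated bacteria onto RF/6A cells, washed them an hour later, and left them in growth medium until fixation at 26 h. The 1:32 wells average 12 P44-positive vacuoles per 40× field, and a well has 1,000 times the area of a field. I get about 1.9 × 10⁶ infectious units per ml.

Your arithmetic is right, but the true titer is probably higher. Bacteria start leaving their vacuoles at about 18 h, so you counted the remaining primary vacuoles along with some newly seeded ones. Expect a shortfall on the order of fourfold, although that is too uncertain to use as a multiplier.

Run a fresh preparation the same way, in duplicate, with one addition. **Give every well chloramphenicol at 34 µg/ml (105 µM) at 16 h, and do not wash it out.** By then vacuoles are big enough to count, and stopping bacterial translation keeps them from emptying.

At 24 h, apply ice-cold methanol for 10 min, then stain with DAPI and anti-P44. Average four fields at a dilution giving fewer than 50 double-positive vacuoles per field, which may mean extending your series. For your plate, units/ml equals the mean × 1,000 × fold dilution ÷ 0.2.

Look for packed vacuoles near the nucleus and counts that halve with each twofold step. Groups of single-bacterium vacuoles suggest that treatment was late or ineffective. The timing has been worked out for only one strain, so if you see them, test hourly supernatants on fresh cells and dose two hours before infectivity appears.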